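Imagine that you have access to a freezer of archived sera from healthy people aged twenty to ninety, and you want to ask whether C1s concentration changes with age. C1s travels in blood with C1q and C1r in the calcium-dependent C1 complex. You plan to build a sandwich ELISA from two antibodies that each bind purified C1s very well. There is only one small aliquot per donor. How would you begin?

Most of us would make a standard curve, admire it, and start thawing donors. But that curve only describes purified protein. Consider C1r, the neighbor of your target. Two nanobodies each bind purified C1r/C1s strongly in calcium, and their sandwich still sees nothing in serum until you add EDTA. Perhaps assembled C1 blocks access, or perhaps another metal-dependent interference is responsible. You would run the same test in either event.

Your C1s antibodies need not have this trouble. If they do, though, you could spend the archive on readings that say little about age.

So begin with expendable pooled serum, trying 1:100. Put it on one plate with C1s-depleted serum and purified C1s below saturation. Run duplicates of each in plain diluent and in diluent containing 5 mM EDTA.

Does EDTA lift the pool's signal? Does depleted serum stay at background? Can you still detect purified C1s? Three yeses mean you adopt it, and anything else means you leave it out and pursue other causes of weak signal. Then verify recovery and dilution agreement, and open the archive with the buffer that passes.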